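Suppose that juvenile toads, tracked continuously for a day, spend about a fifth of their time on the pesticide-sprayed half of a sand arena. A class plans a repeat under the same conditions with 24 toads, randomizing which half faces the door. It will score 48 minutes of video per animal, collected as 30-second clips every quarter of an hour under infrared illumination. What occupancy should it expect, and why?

Disturbance from the door is the natural concern, but randomizing the sides prevents it from systematically favouring either surface.

Having under an hour of footage suggests another problem, that of judging a slow process before it has run its course. A first-hour test can indeed put toads near 50% on a product they later shun. For that to happen, however, observation must end early. Here, 48 minutes divided into 30-second clips gives 96 clips, which span a full day and include the later behaviour.

The class should expect about 20%, allowing for wide variation among individuals. Sampling every 15 minutes gives nearly the same mean as continuous tracking over the same period. It can score the clips as planned, calculate each toad's occupancy, and compare those values with 50% by a Wilcoxon signed-rank test.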